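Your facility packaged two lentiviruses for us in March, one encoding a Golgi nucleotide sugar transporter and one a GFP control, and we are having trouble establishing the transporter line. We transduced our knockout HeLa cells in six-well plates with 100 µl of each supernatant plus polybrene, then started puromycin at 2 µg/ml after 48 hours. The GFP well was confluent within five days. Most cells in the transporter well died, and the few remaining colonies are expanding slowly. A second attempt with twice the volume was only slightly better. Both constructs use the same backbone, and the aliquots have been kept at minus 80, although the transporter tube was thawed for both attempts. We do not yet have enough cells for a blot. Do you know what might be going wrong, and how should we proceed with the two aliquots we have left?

The likeliest problem is a low titre in the transporter prep, so that puromycin killed mostly untransduced cells. Titres can differ greatly on the same backbone, and membrane protein inserts often yield less virus than GFP. Refreezing probably cost some more, which could explain why doubling the volume barely helped. Toxicity from overexpression is the next possibility, although sparse colonies often grow slowly anyway.

I would proceed in this order:

1. Keep the survivors. Pool them into a 24-well or 12-well plate, since they grow better at higher density, and maintain them in 0.5 to 1 µg/ml puromycin. They may already be a usable line.
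2. Thaw one fresh transporter aliquot and use it all that day. Seed a 24-well plate to be about 30% confluent and try 10, 50 and 250 µl as volume allows, in 500 µl total with 8 µg/ml polybrene. Spin at 800 g for an hour at about 32 °C to improve infection, and change the medium the next morning.
3. At 72 hours, split each well with and without puromycin, including untransduced cells. Use the lowest dose that kills those controls in three to four days, often 1 µg/ml for HeLa.
4. Compare survival. If it rises with virus volume and unselected cells stay healthy, titre was limiting. If higher doses sicken cells even without puromycin, or selected cells stall at a good density, suspect toxicity.
5. Check expression on a coverslip, which needs far fewer cells than a blot. Stain for the transporter or its tag with a Golgi marker, or use a lectin that reports the missing sugar to show rescue directly.

Keep the last aliquot frozen until you have that result. If titre is limiting, ask us about a fresh, concentrated and titred prep, and sequence the whole transfer plasmid first to exclude rearrangement or a damaged resistance cassette. If the transporter is toxic, switch to a weaker or doxycycline-inducible promoter, since modest expression usually restores glycosylation.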